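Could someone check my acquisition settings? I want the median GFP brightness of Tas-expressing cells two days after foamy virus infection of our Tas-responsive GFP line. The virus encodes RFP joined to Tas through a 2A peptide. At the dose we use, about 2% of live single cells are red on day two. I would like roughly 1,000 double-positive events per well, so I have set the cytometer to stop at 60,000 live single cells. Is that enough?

The usual approach is to divide the target count by the red fraction, and its flaw is that it assumes red cells are also green. That fails when RFP has its own constitutive promoter. Silent or defective genomes can then glow red without making Tas, and the calculation may come out roughly tenfold too low.

Your RFP, however, is translated together with Tas through 2A. A red cell is already making the protein that switches on the indicator, so the vast majority should be green. Those are also exactly the cells you want to describe. The ordinary calculation applies, and your setting is reasonable.

1. Gate on live single cells. Set the fluorescence thresholds with uninfected indicator cells, and compensate with single-color controls.

2. Divide the target by the red fraction. You need 1,000/0.02, or 50,000 cells, to see about 1,000 red events.

3. Add a modest margin for counting variation and for red cells that have yet to accumulate GFP. Your 60,000 cells should contain about 1,200 red events, which meets the target if at least five in six are green.

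4. Harvest every well at the same time after infection, and keep the detector settings fixed. Make sure the brightest green cells remain on scale.

5. Acquire the samples, watching the double-positive count as you normally would. Let a well run a little longer if it falls short.

6. Report the median GFP intensity and event count for each well, and estimate uncertainty from independent infections.

In the figure legend, state that RFP is linked to Tas and describe the gated population as Tas-expressing cells. You can go ahead with the run as planned.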